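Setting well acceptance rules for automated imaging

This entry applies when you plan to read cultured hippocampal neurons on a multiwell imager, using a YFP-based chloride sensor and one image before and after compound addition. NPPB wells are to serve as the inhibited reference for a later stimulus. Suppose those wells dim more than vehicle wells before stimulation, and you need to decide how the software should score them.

Automatically scoring these wells as compound interference could mislabel a real gain in chloride, which dims YFP. NPPB increases the unstimulated chloride signal of cultured hippocampal neurons, so these wells also cannot be assumed to represent minimum chloride.

Add vehicle and NPPB wells in two buffers, your normal saline and an 8 mM chloride version. For the latter, exchange NaCl and KCl for 147.5 mM sodium gluconate and 2.8 mM potassium gluconate, and keep the calcium and magnesium chlorides at 2 mM apiece. Take baseline images across at least 4 minutes in vehicle, add the compound, and read again after 3–4 minutes. Compare NPPB with vehicle within each buffer.

The extra dimming should be absent in low chloride, though that prediction draws on only a small number of cells and no pH monitoring. Dimming in both buffers needs a pH measurement and a check of the compound's optical effects. When it occurs only in normal saline, accept the wells, score them as probable chloride loading, and normalize to their predrug images.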